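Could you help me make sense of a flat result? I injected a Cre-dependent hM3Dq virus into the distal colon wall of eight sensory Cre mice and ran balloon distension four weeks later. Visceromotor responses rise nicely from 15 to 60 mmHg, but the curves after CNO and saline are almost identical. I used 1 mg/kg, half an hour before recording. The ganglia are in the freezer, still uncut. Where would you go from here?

Cut the ganglia first, because my bet is that too few colonic afferents express the receptor. Your graded pressure response shows the assay works. Section L6 to S1 and T13 to L1, immunostain for the tag, since native fluorescence can be faint, and include known positive tissue.

If labeling is sparse, confirm Cre with a reporter and check the capsid and titer. I would use AAVrg or AAV9 near 10^13 genomes per mL, with three or four 1 µL injections where the balloon sits, and wait six to eight weeks. Fast Green reveals leaks into the lumen, and a separate cholera toxin B injection shows how many afferents you could reach. Validate two or three mice first. Intrathecal delivery is the fallback, at the cost of colon specificity.

If labeling is good, suspect the drug next, although your dose and timing are reasonable. In the next animals, try fresh CNO at 3 mg/kg or deschloroclozapine at 0.1 mg/kg, with virus controls, and confirm activation by calcium imaging of labeled neurons. If your driver is Piezo2-Cre and the mice were mostly female, add males as positive controls before raising the dose. Activating these afferents may sensitize the colon mainly in males, though that is uncertain for balloon distension.

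If the labeled cells respond, distension may be masking their contribution, or this population may not drive the reflex. Add steps at 5 and 10 mmHg, and reanalyze your raw EMG between distensions now, since baseline subtraction could have erased a tonic CNO effect.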